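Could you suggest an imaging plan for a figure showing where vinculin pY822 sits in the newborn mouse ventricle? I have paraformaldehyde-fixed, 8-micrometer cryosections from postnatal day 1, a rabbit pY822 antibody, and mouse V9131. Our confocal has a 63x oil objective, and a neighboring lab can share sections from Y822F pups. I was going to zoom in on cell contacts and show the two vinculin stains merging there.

Widen your frames to include entire cells, because crops of contacts would miss most of what you want to show. At this age, pY822 mainly forms cytoplasmic puncta that V9131 fails to detect. Expect the merge to show little overlap. That expectation is qualitative, and the proposed cause, a conformational change hiding the epitope, remains unconfirmed.

1. Accept the Y822F sections, and process them alongside age-matched wild type with identical settings. Loss of the puncta in the mutant is your evidence of specificity.

2. Add alpha-actinin to identify myocytes and N-cadherin to locate contacts, using neighboring sections with pY822 if antibody hosts clash.

3. Collect single planes at 63x. Present the channels separately and merged, with insets covering both interior and edge.

4. Set thresholds from the negative controls, subtract background, and measure pY822 throughout the myocytes, whether or not V9131 is present.

5. Report mean intensity at N-cadherin junctions divided by mean cytoplasmic intensity. This establishes location without requiring the two vinculin antibodies to agree.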